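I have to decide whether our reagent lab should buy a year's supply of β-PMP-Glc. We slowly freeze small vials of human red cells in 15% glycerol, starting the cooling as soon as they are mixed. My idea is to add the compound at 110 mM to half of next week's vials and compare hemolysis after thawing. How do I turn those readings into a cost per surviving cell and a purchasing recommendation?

Change the start of your procedure first, or you will be pricing the compound under conditions in which it doesn't help. Immediate cooling is fine for your present medium, but with 110 mM β-PMP-Glc it leaves just a fifth or so of the cells unbroken. Let the mixed vials sit at room temperature for a timed 5–10 minutes and about half will come through, versus approximately a third in glycerol only.

Give both groups the same interval next week, staggering the mixing as needed. Keep batches manageable, since recovery slips again with a 30-minute delay.

For each group, calculate the surviving fraction as S = 1 − percent hemolysis/100. Cost per surviving cell is the full cost of a vial, including blood, labor and storage, divided by S times its starting cell count. You should get something like one and a half times as many cells with the additive, but use your own ratio because glycerol controls vary.

Recommend buying if the treated-to-control survival ratio exceeds the treated-to-control cost ratio per vial. Otherwise, stay with glycerol.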